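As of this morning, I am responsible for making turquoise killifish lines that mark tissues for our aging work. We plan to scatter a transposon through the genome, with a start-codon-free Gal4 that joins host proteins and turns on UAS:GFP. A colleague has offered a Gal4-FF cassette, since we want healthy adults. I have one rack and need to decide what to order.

I will order Gal4-VP16 as my first choice. Gal4-FF sounds kinder, but as a fusion at native expression levels it may be too feeble to detect, and my whole rack could yield nothing. The feared toxicity has not been apparent in zebrafish Gal4-VP16 traps. That is thin evidence for killifish, so I will inject both constructs at equal doses, with and without transposase, and check embryo health and brightness at identical settings. Controls should be dark. If Gal4-FF is dimmer, I will discard it before rearing anyone and grow the brightest Gal4-VP16 embryos.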